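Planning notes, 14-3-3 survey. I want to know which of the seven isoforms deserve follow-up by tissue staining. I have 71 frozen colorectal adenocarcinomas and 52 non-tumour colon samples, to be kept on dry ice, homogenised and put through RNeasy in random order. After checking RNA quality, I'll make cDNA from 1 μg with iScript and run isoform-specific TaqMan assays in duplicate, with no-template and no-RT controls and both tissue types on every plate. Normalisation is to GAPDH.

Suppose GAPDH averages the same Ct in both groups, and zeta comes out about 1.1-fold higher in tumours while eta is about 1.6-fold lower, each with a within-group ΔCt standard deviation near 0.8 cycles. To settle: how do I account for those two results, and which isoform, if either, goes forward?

GAPDH is level between groups at equal RNA input, so the normaliser is not driving either difference. On the Ct scale, zeta has moved about 0.14 cycles and eta about 0.68.

Could reaction-to-reaction variation create or hide shifts this small? Duplicates typically differ by a few tenths of a cycle, but that scatter, along with reverse-transcription variation, is already included in the 0.8-cycle standard deviation. Random extraction order and mixed plates keep it from favouring either tissue. The standard error of the group difference is therefore 0.8 × √(1/71 + 1/52), or about 0.15 cycles.

Eta lies about 4.6 standard errors from zero, with a 95% interval of roughly 1.3- to 2.0-fold lower, and comfortably survives correction for seven isoforms. Zeta lies about one standard error from zero, with an interval of roughly 0.9- to 1.35-fold.

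Zeta's result is consistent with sampling variation around little or no change, while eta mRNA is modestly but clearly lower in the tumours. Eta goes forward to staining, and zeta does not.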